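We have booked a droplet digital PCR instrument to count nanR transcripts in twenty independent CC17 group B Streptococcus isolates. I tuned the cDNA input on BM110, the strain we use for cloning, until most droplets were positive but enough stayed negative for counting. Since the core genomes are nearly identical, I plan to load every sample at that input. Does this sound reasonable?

That input could saturate most of your wells, because BM110 expresses unusually little nanR. Around 90% of CC17 isolates carry the restriction-modification system SagCOH1II, which attacks incoming DNA and raises nanR transcription by methylating a site just upstream. Its absence makes BM110 convenient for cloning and leaves nanR at a deletion mutant's level. Expect about 20 × 0.9 = 18 isolates to exceed it.

Before your booking, screen the isolates for the system by PCR, or check assemblies for intact genes. Confirm activity with an enzyme blocked by that methylation, which should cut only noncarrier DNA.

Next, run a cDNA dilution series on one carrier and BM110, since knowing the direction does not tell you how far to dilute. Calculate mean copies per droplet as −ln(fraction of negative droplets), and choose inputs that keep both within the instrument's range.

Put both controls on every plate, normalize to stable reference transcripts, and compare carriers with noncarriers using isolates as replicates. A noncarrier far above BM110 needs another explanation.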